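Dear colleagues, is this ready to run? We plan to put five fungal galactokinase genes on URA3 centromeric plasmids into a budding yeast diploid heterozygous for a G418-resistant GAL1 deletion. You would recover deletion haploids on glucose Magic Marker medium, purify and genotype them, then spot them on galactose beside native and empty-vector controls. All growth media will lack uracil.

Plasmid loss would be most people's concern, but omitting uracil maintains selection.

The plan resembles screens that infer function from survivors in a bulk selection, where feeble growth can be overlooked. With essential genes, Magic Marker plating can miss about a third of rescue, probably partly because of background colonies. Reports vary, so those negatives should be checked by dissection.

That problem requires spores to depend on rescue to form colonies. GAL1 is dispensable on glucose, so your haploids will appear whether or not the foreign enzyme works, and function is measured afterwards in pure strains. Send the plasmids, and we'll plate, purify, genotype and spot them as you propose.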